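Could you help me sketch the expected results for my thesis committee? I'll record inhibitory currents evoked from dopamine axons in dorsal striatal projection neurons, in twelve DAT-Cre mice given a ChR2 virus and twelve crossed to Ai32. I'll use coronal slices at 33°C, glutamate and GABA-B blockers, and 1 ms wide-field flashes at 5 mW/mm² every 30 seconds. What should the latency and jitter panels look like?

Your two panels summarise the same measurements, one by their centre and one by their width, and it is tempting to draw them rising together. But adding a constant to a set of numbers changes the centre and does nothing to the width. Something can be late every time and still be very predictable.

The near-constant in your experiment is the extra time that Ai32 axons seem to need to reach threshold, presumably because they carry less ChR2. A bright flash probably still fires them dependably, and summing many axons should smooth what variation remains. If you doubled the Ai32 jitter to go with its longer latency, you would promise the committee a difference that you are unlikely to find.

Under your conditions, the reporter allele delays the current without making its timing detectably more variable. Draw the Ai32 latencies higher, taking the size of the gap from pilot cells. Draw jitter equally low in both groups, with overlapping points. When the data arrive, time each single sweep from flash onset to current onset, and take one mean and one standard deviation per cell. Test those separately, and give confidence intervals, since the evidence is modest and a small jitter difference remains possible.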